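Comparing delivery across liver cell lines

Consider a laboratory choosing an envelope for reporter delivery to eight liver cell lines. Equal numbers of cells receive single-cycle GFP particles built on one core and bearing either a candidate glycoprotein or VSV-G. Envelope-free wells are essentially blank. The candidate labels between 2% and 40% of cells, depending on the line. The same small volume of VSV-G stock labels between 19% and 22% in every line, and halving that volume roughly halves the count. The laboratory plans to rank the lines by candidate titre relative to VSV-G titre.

The planned ratio is suitable. Dividing by VSV-G misleads when some lines admit VSV-G poorly, because their small denominators inflate the scores of other envelopes. Here VSV-G performs almost identically in all eight lines at an unsaturated dose, so no denominator is depressed.

Convert each positive fraction p to −ln(1 − p), subtract the background on that scale, and divide by stock volume. Then divide the candidate's value by the VSV-G value and rank the lines, treating differences within replicate variation as ties.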